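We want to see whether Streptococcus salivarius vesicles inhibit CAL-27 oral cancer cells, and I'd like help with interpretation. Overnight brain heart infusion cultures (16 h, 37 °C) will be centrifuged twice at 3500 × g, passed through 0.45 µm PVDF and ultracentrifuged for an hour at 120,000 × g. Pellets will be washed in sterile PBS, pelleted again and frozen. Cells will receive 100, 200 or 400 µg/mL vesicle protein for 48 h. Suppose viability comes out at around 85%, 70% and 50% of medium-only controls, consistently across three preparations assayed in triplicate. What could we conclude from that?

My first thought is whether live streptococci could get through, since any survivors would pellet with the vesicles and might acidify the cell medium. But these cocci are roughly 0.5–1 µm across and grow in chains, so two spins and a 0.45 µm filter should remove nearly all of them. Breakthrough would have to recur in three preparations, and 48 hours of growth would tend to give cloudy, yellow wells and erratic collapse instead of a reproducible, graded decline. I think that unlikely, and plating an aliquot would check it cheaply.

Next I wonder what else is in the pellet. Lactic acid, peroxide and soluble broth components should be heavily diluted by discarding the supernatant and washing. Broth particles and bacterial protein aggregates can survive that wash, so some of the measured protein will not be vesicular. To explain the result, however, that material would have to halve the viability signal itself. Washed residue from autoclaved broth is not an obvious candidate for that, although uninoculated broth processed identically would test it. Co-pelleted bacterial products are harder to exclude without a density gradient or size-exclusion step.

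I also notice that the controls receive medium only. If the stock were so dilute that PBS made up a large part of the top-dose well, nutrient dilution could contribute. At roughly a tenth of the volume or less, it would not plausibly cause a 50% fall, and matching PBS volumes removes the question.

I would conclude that the S. salivarius vesicle preparation reproducibly reduces CAL-27 viability in a dose-dependent way, reaching about half of control at 400 µg/mL total protein after 48 hours. The vesicles are the likeliest cause, although potency is modest and the material is enriched, not pure. The result would not distinguish cell death from slower growth or reduced metabolism, nor show selectivity for cancer cells.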